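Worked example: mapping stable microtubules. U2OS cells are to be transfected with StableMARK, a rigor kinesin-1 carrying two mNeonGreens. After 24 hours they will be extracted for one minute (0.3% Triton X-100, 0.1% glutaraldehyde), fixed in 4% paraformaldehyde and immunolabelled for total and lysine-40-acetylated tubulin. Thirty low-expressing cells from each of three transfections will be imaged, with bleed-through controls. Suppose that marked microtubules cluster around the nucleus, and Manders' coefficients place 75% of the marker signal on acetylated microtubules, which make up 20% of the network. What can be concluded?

Rigor kinesin-1 binds tightly to the outer surface of the microtubule, whereas lysine 40 faces the lumen. Could the marker simply be recognising the acetyl group? It cannot reach that site, so direct recognition is implausible. Acetylation also accumulates mainly on long-lived microtubules, making it a reasonable separate indicator of stability in these untreated cells.

An indiscriminate marker would put about 20% of its signal on acetylated microtubules. The observed 75% is nearly a fourfold enrichment, and the controls account for bleed-through. We can conclude that, at low expression, StableMARK preferentially labels the acetylated subset, supporting its use as a marker of stable microtubules, which in these cells lie mainly around the nucleus.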